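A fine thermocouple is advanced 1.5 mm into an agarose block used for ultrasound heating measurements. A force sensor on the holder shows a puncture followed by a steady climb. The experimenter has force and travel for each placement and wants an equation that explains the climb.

After puncture, approximately F = Fcut + Fcompression + Ffriction. Steady cutting contributes a constant, so differentiating by travel x gives

dF/dx ≈ dFcompression/dx + dFfriction/dx.

Straight cracks from sharp, thin tips keep the first term small. Conical cracks from blunt tips let compression accumulate, potentially raising the slope by tens of times or more. Friction grows as more shaft becomes buried.

One slope cannot determine two unknowns. Therefore, film with a crack-staining dye to identify cones, and measure withdrawal force to assess friction or adhesion. Agreement between laboratories is incomplete, so test this model on your thermocouple.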